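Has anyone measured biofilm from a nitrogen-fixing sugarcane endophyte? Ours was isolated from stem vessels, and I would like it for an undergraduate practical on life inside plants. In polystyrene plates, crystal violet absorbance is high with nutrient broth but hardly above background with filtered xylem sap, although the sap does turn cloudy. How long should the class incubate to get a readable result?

**Best answer:** Give the cells a cellulose-like surface before changing the timetable. Cloudy sap suggests that they grow, but plastic is a poor substitute for a vessel wall, and unattached cells leave with the rinse. Your class could wrongly conclude that sap prevents biofilm.

Use carboxymethyl cellulose conjugated to dopamine, which anchors it. Make a 20 mg/mL solution in water and add 20 µL of 1 M NaOH per mL. Cover glass well bottoms overnight at 37°C, then rinse three times. Calcofluor White should make a spare coated well fluoresce. I suggest glass because coverage there can increase severalfold, while coated polystyrene remains untested.

Pilot this alongside 0, 5 and 10 mg/mL in sap and broth, starting at OD600 0.1 for 24 hours at 28°C, and record growth. Stain with 1% crystal violet for 25 minutes, wash three times, and measure the stained fraction of ten or more fields. Pick the concentration that stands out best against its own cell-free blank, as the coating may stain too.

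The approach has little replication, so confirm it with independent cultures before term.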